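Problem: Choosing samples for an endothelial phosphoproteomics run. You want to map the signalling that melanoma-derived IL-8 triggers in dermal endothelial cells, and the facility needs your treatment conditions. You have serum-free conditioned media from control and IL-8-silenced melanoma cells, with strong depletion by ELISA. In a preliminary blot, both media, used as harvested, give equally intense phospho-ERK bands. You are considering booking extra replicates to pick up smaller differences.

Likely cause: The medium may be saturating the cells. Remaining IL-8 and other secreted factors can sustain a nearly maximal response, so an expensive run could miss sites that IL-8 does regulate. Extra replicates will not widen that compressed difference. The blot alone cannot distinguish saturation from a true lack of effect, so find the responsive range before submitting anything.

Remedy:

1. Verify by ELISA that several independent siRNAs deplete IL-8.
2. Apply control medium neat and at 1:5, 1:20, 1:50 and 1:100, and keep going until phospho-ERK weakens. Run knockdown medium alongside if you have enough. This step matters most.
3. Take a dilution slightly below the plateau and comfortably above baseline, and fix it before making independent replicates. The 1:20 starting point for glioblastoma medium on brain endothelium may not transfer, since potency depends on the cells, their density, the volume and the conditioning time. Titrate other key readouts separately.
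4. Dilute both media equally in serum-free medium. For 1:20 in a 12-well plate, mix 50 µL with 950 µL per well, and scale up for larger dishes. Warm the mixture and replace the starvation medium completely.
5. Lyse at 5 minutes for phospho-ERK, since late sampling can miss an acute response.
6. Add recombinant IL-8 to the knockdown medium until it matches the diluted control, and confirm that the signal returns.
7. Compare with a neutralising antibody and with CXCR2 blockade, using 200 nM SB225002 applied 45 minutes beforehand. Stronger inhibition by receptor blockade suggests residual IL-8 or another ligand of that receptor, such as Gro-α.

Submit samples at the chosen dilution once you see a reproducible, rescuable reduction, which will probably be partial. Label the resulting map with that dilution and report the neat blot too. The map describes what IL-8 contributes at that dose and does not establish what a melanoma requires in vivo.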